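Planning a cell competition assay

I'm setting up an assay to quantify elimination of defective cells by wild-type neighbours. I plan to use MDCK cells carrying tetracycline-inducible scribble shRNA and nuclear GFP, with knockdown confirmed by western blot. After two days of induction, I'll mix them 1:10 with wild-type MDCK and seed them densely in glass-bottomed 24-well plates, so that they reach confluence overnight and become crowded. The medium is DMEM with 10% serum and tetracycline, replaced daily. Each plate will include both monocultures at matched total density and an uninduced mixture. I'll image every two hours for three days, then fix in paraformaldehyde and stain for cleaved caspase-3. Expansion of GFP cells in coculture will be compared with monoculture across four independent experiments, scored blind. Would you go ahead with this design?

The result will be a difference between knockdown cells in two settings, so I want to know whether neighbour identity is all that separates them. Tetracycline and imaging light could both slow growth, but the induced mixture and monocultures share those exposures. The uninduced mixture should reveal any disadvantage from GFP or the clone itself, and two days of induction gives knockdown a reasonable head start. Dead cells will wash away with medium changes, so the final caspase stain will undercount deaths, but the main measurement comes from live counts and can tolerate that.

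Density troubles me more. Scribble-depleted MDCK cells tend to spread flat, settle at a lower density than wild-type cells and die when compacted. Compaction is also a principal way that wild-type neighbours eliminate them. A seeding density chosen to crowd wild-type cells could therefore already exceed what the knockdown cells tolerate alone. Their monoculture might stall or shed cells from the first night, for much the same reason that they die in the mixture. Comparing the two would then subtract part of the effect you want, and strong competition could look weak.

Would matching total density protect against this? It equalises the starting numbers, but the same number of cells is a greater burden for one genotype than the other. The densities will also diverge as wild-type cells keep packing. Neither the wild-type monoculture nor the uninduced mixture shows how well knockdown cells survive when they have room. The movies could reveal a struggling monoculture, but could not tell me whether crowding or knockdown alone was responsible.

I would go ahead with one addition: induced knockdown monocultures at a couple of lower seeding densities, including one that stays uncrowded, alongside the matched wells. If those thrive while the dense monoculture declines, I would treat the matched comparison as likely to underestimate elimination. I am fairly confident that this risk is real, though less sure how large it will be at your density.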